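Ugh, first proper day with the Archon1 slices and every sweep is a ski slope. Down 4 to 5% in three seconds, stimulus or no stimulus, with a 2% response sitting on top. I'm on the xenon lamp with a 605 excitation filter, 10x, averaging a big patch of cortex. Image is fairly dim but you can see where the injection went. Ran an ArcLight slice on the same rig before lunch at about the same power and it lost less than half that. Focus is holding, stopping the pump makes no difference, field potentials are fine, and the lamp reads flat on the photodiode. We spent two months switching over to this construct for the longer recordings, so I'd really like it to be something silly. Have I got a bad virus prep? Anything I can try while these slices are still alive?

Your virus is probably fine, and a visible injection site and a 2% response are encouraging. Lamp-lit Archon1 slices can lose several percent per sweep, more than ArcLight. Its reputation for photostability comes from single cells under red lasers. A lamp excites it weakly, so much of a big region's light can come from the tissue itself. Fading autofluorescence is my best bet, but that needs checking.

Run the same sweep on uninjected cortex now, comparing the drop in raw counts. A similar loss there means background. If so, illuminate the field for 30 to 60 seconds before recording, repeating until the slope settles, and check that the response survives. Close the field stop around the injection, draw a tighter region, and try a higher NA objective. Use a Cy5 cube if you have one, since redder excitation usually reduces autofluorescence.

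If the extra loss is confined to the injection, rest it in darkness for a minute or two. Recovery suggests a reversible light response in the sensor, so open the shutter a few seconds early. No recovery suggests true bleaching, so shorten the exposure.

Either way, interleave matching unstimulated sweeps, subtract their average and divide by resting fluorescence, which should give you usable data today. Check that this flattens a separate unstimulated sweep, and distrust slow features no larger than what remains. Keep a slice to check expression through its GFP tag, if present.

For long recordings, borrow a 637 nm laser and remeasure the drift before giving up on the construct. If you're limited to the lamp, ArcLight may suit them better, despite its slower responses.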